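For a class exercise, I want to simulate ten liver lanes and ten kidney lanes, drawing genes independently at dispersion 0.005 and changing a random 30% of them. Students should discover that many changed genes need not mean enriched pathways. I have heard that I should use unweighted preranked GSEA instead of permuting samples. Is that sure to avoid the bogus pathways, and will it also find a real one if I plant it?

Yes, it avoids those bogus calls. In simulations like yours, with dispersion at or under 0.01, permuting samples lights up many sets despite ample lanes, and preranked GSEA on the same counts does not. Have students rank by signed change and select "classic" scoring.

Finding a planted pathway is less certain, as its power here hasn't been shown, so try yours before class. Real tissues also have correlated genes, which are apt to fool gene permutation. Build the exercise on unweighted preranking, and finish by having students confirm top sets with camera, which corrects for correlation.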